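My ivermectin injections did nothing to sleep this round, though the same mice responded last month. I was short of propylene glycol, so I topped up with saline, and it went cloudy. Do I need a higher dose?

No, keep the dose the same. The cloudiness almost certainly means the ivermectin precipitated. It is practically insoluble in water, so adding saline brought it out of solution, and the mice probably received a small, uneven amount of absorbable drug. A higher dose could be toxic once it is properly dissolved again, and at 10 mg/kg i.p. ivermectin can reduce sleep by itself, which would confound a silencing experiment.

Discard that batch and make it fresh in exactly last month's vehicle, at the same concentration. Don't filter the cloudy one, as that just removes the drug. If you can't get propylene glycol quickly, ask your vet about 1% injectable ivermectin, usually supplied in propylene glycol and glycerol formal. Choose one with no other active ingredient, don't dilute it with saline, and match your vehicle control. The volumes are tiny (12.5 microlitres for 5 mg/kg in a 25 g mouse), so you would need a microsyringe.

Wait about two weeks before redosing, because ivermectin clears slowly and any deposited solid may keep absorbing. Meanwhile, watch for hunching, abdominal discomfort, tremor or weight loss, and confirm that sleep is at baseline before you restart. Record this round as a formulation failure rather than a negative result.

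If a clear solution at the original dose also fails, try a fresh lot of drug, then check receptor expression if these are GluCl mice. On the day, use dry tubes and syringes, and hold each loaded syringe up to the light, since even a little leftover saline can cloud it.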